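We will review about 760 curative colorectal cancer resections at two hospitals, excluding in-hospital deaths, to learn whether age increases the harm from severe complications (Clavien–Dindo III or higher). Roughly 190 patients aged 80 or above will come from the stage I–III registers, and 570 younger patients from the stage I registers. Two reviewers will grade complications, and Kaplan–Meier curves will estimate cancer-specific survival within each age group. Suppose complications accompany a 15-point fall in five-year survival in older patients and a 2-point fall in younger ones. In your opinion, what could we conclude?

Cancer-specific survival counts deaths from the cancer, so a complication lowers it mainly by encouraging recurrence or by delaying or preventing further treatment. The room for that effect depends heavily on stage. Stage I disease has roughly 95% five-year cancer-specific survival and ordinarily needs no chemotherapy, whereas stage III carries a substantial risk of residual disease.

Here, every stage II and III patient is in the older group. The same relative harm could therefore produce very different absolute falls. As an illustration, doubling the cancer death hazard takes 98% survival to about 96%, but takes 80% to 64%. That nearly reproduces your result with no age effect at all. Complications may also cluster in larger resections for advanced tumours, widening the older group's gap.

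You could conclude that complications accompany poorer survival in this older, mixed-stage cohort, but not that age increases their harm. Adjustment cannot supply the missing younger patients with advanced disease. Recruit younger stage II–III patients and test an age-by-complication interaction within stage, or compare stage I alone, accepting very few events.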